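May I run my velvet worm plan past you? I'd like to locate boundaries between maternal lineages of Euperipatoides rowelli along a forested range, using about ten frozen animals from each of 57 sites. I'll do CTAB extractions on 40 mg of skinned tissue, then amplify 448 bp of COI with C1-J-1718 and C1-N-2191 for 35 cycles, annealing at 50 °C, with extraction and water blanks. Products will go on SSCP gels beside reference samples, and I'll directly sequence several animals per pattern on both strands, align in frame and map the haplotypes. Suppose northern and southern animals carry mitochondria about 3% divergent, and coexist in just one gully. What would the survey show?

SSCP separates single strands by how they fold, which depends on sequence, and COI follows the maternal line. At about 3% divergence, your 448 bp fragments would differ at roughly 13 positions. Could the two lineages still run together? The fragment is long enough for SSCP to miss some single substitutions, but thirteen changes are very unlikely to leave both strands migrating identically, and sequencing several animals per pattern checks the assignments. At worst, I'd expect you to overlook a few minor variants within a lineage, which wouldn't move the boundary.

So you should see two distinguishable sets of gel patterns, corresponding to two sequence groups about 3% apart, with mostly synonymous differences. Northern sites would carry one group, southern sites the other, and the gully would yield both, with each animal carrying just one. Ten animals there should catch both if each is reasonably common. Provided that gully is among your 57 sites, the map will show a sharp boundary between maternal lineages, with a narrow contact zone at the gully.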